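A hundredfold excess of a weak, greasy drug can fail to stop its light-activated analogue from labelling a real binding site. Possibly the analogue binds more tightly, or both molecules fit. Anyone who accepts only the sites that the drug protects will cross that one off.

My other reading was on fly mutants made by excising a transposon. Lines are usually kept if PCR shows a deletion near the insertion. Yet a line can look normal there and lack detectable protein, possibly through a small, distant regulatory lesion. Both fields make the typical signature compulsory, and so lose real cases that lack it.

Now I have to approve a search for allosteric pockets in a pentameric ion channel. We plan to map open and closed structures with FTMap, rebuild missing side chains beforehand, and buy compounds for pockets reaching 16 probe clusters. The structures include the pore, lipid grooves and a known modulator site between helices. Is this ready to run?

The 16 clusters are my compulsory signature, like protection or a shortened PCR band, and they come from soluble proteins. Any error would leave the channel looking poorer in pockets than it is. Unlike the fly workers, I have no antibody to screen everything independently, so I need a better sorting rule.

I know that the threshold doesn't carry over to GPCRs. Their intrahelical and intracellular pockets can bind potent ligands with just 7 to 13 clusters, probably partly because a limited supply of probes is spread over many sites. I can only suspect the same of a channel, so the plan needs a pilot.

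I'll rank within each structure, retaining the top three from both FTMap and FTSite, and reranking rejects after pooling neighbouring hot spots in one cavity. I'll count symmetry copies as one site. Then I'll check that the emptied modulator site is recovered, and loosen the rank limit if it isn't, before we order anything.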